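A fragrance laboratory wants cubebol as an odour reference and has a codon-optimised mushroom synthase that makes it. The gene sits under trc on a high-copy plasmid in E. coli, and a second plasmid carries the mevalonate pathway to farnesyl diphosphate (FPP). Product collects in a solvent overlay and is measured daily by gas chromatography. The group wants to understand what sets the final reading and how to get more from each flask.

Move the synthase under T7 in a DE3 host, keeping the upstream pathway under lacUV5 on a p15A plasmid. The reason follows from how the reading arises.

Titre equals overlay concentration times remaining overlay volume, divided by aqueous volume. Neglecting losses, this is the synthase rate summed over time, and that rate is approximately kcat × E × FPP / (Km + FPP), where E is the concentration of active enzyme.

If E is small, FPP builds up and the rate approaches kcat × E. Further precursor then achieves little. Accumulated FPP also inhibits mevalonate kinase, slowing its own supply. Raising E therefore lifts the ceiling and probably eases that inhibition too. Good codons and high copy number do not guarantee sufficient E from trc, whereas T7, read by the polymerase that DE3 provides, usually makes more.

The derivation cannot predict the gain, which may be threefold or slight, and few enzymes have been examined. Check yours against trc with the same host and upstream plasmid. Higher titre, more soluble synthase and lower FPP together indicate that E was limiting.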